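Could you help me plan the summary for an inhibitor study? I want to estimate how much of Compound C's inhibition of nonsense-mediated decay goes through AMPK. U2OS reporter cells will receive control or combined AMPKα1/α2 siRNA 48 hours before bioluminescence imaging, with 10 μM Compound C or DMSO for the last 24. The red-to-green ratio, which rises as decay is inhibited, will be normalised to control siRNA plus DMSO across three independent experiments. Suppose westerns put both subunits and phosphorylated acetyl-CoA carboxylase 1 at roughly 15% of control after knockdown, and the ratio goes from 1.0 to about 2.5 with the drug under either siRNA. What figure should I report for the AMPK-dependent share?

Report an AMPK-dependent share of about 0%, worded as "no detectable contribution", with a confidence interval from your three experiments.

The drug raises the ratio by 1.5 under control siRNA and by 1.5 after knockdown, so the share is 1 − (1.5/1.5) = 0. Calculate this within each experiment to get the interval.

Could the remaining 15% of AMPK be carrying the response? Compound C is an inhibitor, so if it acted through AMPK, removing most of the kinase should mimic it, raising the DMSO ratio and leaving less for the drug to do. Your phosphorylated acetyl-CoA carboxylase blot would show that signalling has fallen by roughly 85%, yet the baseline stays at 1.0. Decay would have to be completely indifferent to that loss and then respond fully to losing the last fraction. That is implausible, especially as 10 μM Compound C usually inhibits cellular AMPK only partly and hits many other kinases.

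Your summary can say that AMPK depletion neither reproduced nor reduced the drug's inhibition of decay.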